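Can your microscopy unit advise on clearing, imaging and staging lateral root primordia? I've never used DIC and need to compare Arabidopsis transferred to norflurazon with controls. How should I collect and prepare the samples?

I would use fixed, cleared whole roots, which need no staining for DIC. Practise on a few spare controls first.

1. Grow seedlings vertically for about five days, then transfer matched plants to norflurazon or solvent plates. Mark each root tip so you can score old and new growth separately. Inhibiting phytoene desaturase, norflurazon's target, can increase lateral root number on the existing root, apparently through a temporary rise in auxin, while reducing it on new growth. Keep light and sucrose identical, since both influence the response.

2. Collect 15 to 20 seedlings per treatment from at least three plates, perhaps three and six days after transfer. Day three suits the early response, while day six also reflects prolonged carotenoid deficiency. Scan the plates first for root lengths, and lift seedlings by the cotyledons.

3. Fix in 9:1 ethanol to acetic acid for two hours or overnight, then rehydrate through 70%, 50% and 30% ethanol into water, ten minutes each.

4. Mount roots straight in chloral hydrate solution (8 g chloral hydrate, 1 ml glycerol, 3 ml water) and clear for a few hours to overnight. Tape spacers under the coverslip prevent crushing. Chloral hydrate is toxic and sometimes regulated, and the Malamy and Benfey acid and alkali method is a good alternative.

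5. Set Köhler illumination in brightfield, then insert the polariser, analyser and prisms matching your objective. Adjust the bias until cell walls appear in relief against grey. Use glass, because plastic spoils DIC.

6. Scan from tip to base at 20x and stage at 40x, focusing through the pericycle at both xylem poles.

Follow Malamy and Benfey (1997) for staging. Stage I is a single layer of short cells, stages II to IV have two to four layers, and stages V to VII form a dome advancing through the cortex towards the surface. Count emerged roots separately.

Score coded slides, and report stage proportions and primordia per centimetre alongside counts, since norflurazon can shorten the root. Compare each zone with the same zone in controls, because opposite effects can cancel in whole-root totals. Stage I is easily missed, so look for closely spaced cross walls. Your transfer mark is lost on mounting, so record its distance from each tip at harvest.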